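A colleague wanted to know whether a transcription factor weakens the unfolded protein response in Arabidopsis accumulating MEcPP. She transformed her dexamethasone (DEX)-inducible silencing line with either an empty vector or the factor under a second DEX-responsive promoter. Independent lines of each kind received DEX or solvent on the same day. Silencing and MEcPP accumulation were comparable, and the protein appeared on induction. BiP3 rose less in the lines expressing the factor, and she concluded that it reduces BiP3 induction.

Her comparison supports that reading. The thing to check in an experiment like this is whether switching on the transgene brings an extra chemical that the stressed controls never receive. That happens with estradiol-inducible constructs. Estradiol can lower MEcPP-triggered stress markers by itself, even with normal silencing and metabolite levels, so such experiments need the parent treated with both inducers from the outset.

Here, DEX drives both constructs. No seedling encounters estradiol, and the empty-vector plants receive the same DEX exposure as the overexpressors. She has no reason to add another inducer control.

She should finish with the standard analysis. For each biological replicate, she subtracts the BiP3 Ct from the reference Ct. She then finds each line's mean difference between DEX and solvent, and compares those differences between factor and empty-vector lines, reporting the contrast with a confidence interval. Agreement among independent lines argues against an insertion effect, and comparable MEcPP argues against a weaker trigger. She can write up the reduced BiP3 induction as planned.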